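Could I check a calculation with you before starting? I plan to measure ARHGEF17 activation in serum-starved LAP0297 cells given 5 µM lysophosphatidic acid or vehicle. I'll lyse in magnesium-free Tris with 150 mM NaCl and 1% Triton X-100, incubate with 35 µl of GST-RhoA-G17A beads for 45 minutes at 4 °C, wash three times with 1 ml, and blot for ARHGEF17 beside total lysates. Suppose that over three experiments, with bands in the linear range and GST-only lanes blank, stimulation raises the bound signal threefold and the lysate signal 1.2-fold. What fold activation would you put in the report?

My first pass is 3 divided by 1.2, or 2.5-fold, after correcting for total ARHGEF17. Would it matter if the beads caught other exchange factors too? G17A mimics nucleotide-free RhoA, so it does bind several active RhoA exchange factors, but your blot reads only ARHGEF17. To mislead us, the increase would have to reflect stickiness unrelated to RhoA recognition. The blank GST-only lanes argue against that, both samples get the same beads and washes, and ARHGEF17 is already known to act on RhoA. So the calculation stands. I'd normalise within each experiment and report a 2.5-fold activation over vehicle, measured by RhoA-G17A binding, with the spread across the three.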